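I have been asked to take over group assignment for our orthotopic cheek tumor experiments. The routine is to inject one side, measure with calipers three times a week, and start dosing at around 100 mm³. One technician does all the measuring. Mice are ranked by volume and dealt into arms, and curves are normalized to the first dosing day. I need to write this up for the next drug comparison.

What would I actually be ranking? An early tumor is buried in cheek muscle, so a reading of 100 mm³ could be nearly all normal tissue. Our technician can be perfectly consistent and still include it. Ranking on that number may balance very little, and dividing by it will flatten the curves.

I will book CT before assignment. Software should straighten each head using teeth and bone, match it to its mirror image, and total the extra tissue on the injected side. I will review overlays, reposition and rescan several animals, and set eligibility above what healthy cheeks yield. Then I can rank by imaged volume and randomize within blocks. Normalized curves will use scans alone, starting comfortably above rescan error.

Support for this comes from limited experience, so I will have uninjected mice measured blind both ways to learn what each method calls zero.

Should the scanner be unavailable, the protocol will specify one randomization day and compare absolute volumes later, without normalization. The technician will see neither treatments nor previous values.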